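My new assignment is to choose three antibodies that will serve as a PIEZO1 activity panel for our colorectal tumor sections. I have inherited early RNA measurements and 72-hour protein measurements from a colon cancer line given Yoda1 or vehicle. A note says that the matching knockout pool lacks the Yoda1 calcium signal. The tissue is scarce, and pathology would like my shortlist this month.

Each protein needs its own knockout test before I spend tissue on it. Multi-day Yoda1 effects often require PIEZO1, but losing calcium signals, or even early RNA responses, cannot guarantee that. Results differ between groups, so I must check ours.

I will treat knockout and scrambled cells alongside matched vehicles in three independent experiments, then divide each protein's knockout log fold change by its control value. Strong responders with ratios confidently near zero become candidates. I will call leftover responses off-target only if validated null clones show them, because pools may include functional cells.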